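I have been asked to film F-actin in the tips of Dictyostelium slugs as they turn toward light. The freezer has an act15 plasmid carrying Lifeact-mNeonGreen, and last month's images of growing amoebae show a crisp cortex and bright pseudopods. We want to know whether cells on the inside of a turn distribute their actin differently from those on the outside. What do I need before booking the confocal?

The stop codon comes straight after mNeonGreen, leaving the fluorophore's own C-terminus free. That arrangement works during growth but can lose most of its fluorescence by the slug stage, possibly through degradation. Last month's images therefore cannot validate it for this job.

Lifeact tolerates an N-terminal tag, so I will rebuild the insert as mNeonGreen, linker, Lifeact, stop. If the fluorophore had to come last, I would choose Achilles. Moving to coaA could make expression more even, but would not restore the signal.

Evidence for this loss is limited and labs disagree, so I will compare both orders with an Achilles fusion, itself unproven with Lifeact. The vector, promoter and imaging settings will match. For each construct, I will measure growing cells and the front and back of about ten slugs, subtract background, and divide the slug median by the growing-cell median. A ratio far below that of Achilles points to the tag or its position. I will also confirm the pattern with phalloidin before filming any turns.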